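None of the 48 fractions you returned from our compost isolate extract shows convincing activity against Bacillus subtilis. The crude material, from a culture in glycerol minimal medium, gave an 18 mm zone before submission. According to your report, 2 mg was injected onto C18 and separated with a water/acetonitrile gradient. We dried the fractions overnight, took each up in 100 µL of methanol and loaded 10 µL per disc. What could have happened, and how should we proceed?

Most likely, too little compound reached each disc. Each received only a tenth of a fraction, equivalent to 200 µg of crude at perfect recovery, and much less if the activity spread over several tubes. Compare that with the mass that gave your 18 mm zone.

The next possibility is that the compound missed the collected fractions or failed to redissolve. Very polar metabolites elute with the solvent front and may dissolve poorly in methanol, while hydrophobic ones, including some lipopeptides, can stay on the column. We should check whether our collection covered the front and final wash. Overnight drying could also have removed a volatile compound or degraded a sensitive one, especially if the mobile phase contained acid. Less often, activity requires two components that have been separated.

Start with what you have left. On one plate, test a twofold dilution series of crude, crude dissolved in mobile phase and dried like the fractions, and a pool of 20 µL from every fraction concentrated onto one disc. Include a dried mobile phase blank, and let all methanol evaporate before placing the discs.

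If the crude is inactive at about 200 µg, dose is enough to explain the result. If drying destroys its activity, use brief, cool evaporation without acid. If the pool is active, concentrate the remainder of each fraction onto its own disc. Should these all be negative, test for synergy next time by omitting groups of fractions from the pool. If the pool is inactive but the equivalent 400 µg of dried crude works, suspect poor recovery, and test a 50% aqueous methanol rinse of the early tubes.

For a repeat, send us 10 to 20 mg for a semipreparative run, collecting everything from injection through a strong wash, and keep some crude as a control. If recovery remains poor, try a C18 cartridge with methanol steps, moving to HILIC or ion exchange if activity flows straight through.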